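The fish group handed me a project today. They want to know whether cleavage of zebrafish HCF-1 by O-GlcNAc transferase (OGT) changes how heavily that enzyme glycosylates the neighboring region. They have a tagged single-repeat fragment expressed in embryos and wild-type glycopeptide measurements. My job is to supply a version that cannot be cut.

I should block cutting by changing the repeat's docking threonines to alanine, keeping its glutamate, and confirm with a repeat deletion. Replacing the glutamate could trap OGT and depress glycosylation, mimicking a need for cleavage. That is only a possibility in fish, so I'll compare binding with UDP-GlcNAc present.

I must also check that the neighboring region binds OGT alone, or disrupting docking won't isolate cleavage. If both constructs stay uncut and their glycoform proportions match wild-type precursor and product, I'll conclude that cutting matters little.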